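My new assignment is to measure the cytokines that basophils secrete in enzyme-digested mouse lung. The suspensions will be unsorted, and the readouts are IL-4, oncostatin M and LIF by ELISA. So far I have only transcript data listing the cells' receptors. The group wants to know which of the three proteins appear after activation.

I will trigger FcεRIα with MAR-1 at 1 µg/mL, using a million unprimed cells per well, and compare against isotype. Choosing from the transcript list could lead me to Ba13, against CD200R3, yet that antibody at the same concentration can make capable lung basophils appear silent. I will sample at 3 hours, because by 24 hours background is higher and the LIF rise has disappeared. Findings differ among labs, so my first plate will test both antibodies, with increased IL-4 as the sign of activation.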